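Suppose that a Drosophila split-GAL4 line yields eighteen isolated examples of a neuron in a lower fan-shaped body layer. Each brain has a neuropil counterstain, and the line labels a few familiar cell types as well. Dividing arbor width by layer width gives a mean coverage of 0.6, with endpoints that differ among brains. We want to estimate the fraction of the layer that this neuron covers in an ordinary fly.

Begin with how an image arises. A neuron grows in an animal carrying the driver, and we then trace whatever is visible. As simple bookkeeping, write the measured coverage of cell i as

m(i) = T × g × v + e(i).

Here T is normal coverage, g is the fraction of that extent attained in this line, v is the fraction visible, and e is scatter among cells.

Averaging shrinks the scatter, and bright labeling brings v near one. Neither changes g, so the mean approaches T × g. Our 0.6 fits a normally partial arbor, with T = 0.6 and g = 1, just as well as a truncated full one, with T = 1 and g = 0.6. More brains cannot separate these, and neither can the line's full expression pattern. The procedure follows from needing outside information.

1. Locate the edges against the counterstain. Variable endpoints unrelated to boundaries hint that g is below one, although consistent endpoints do not exclude it.
2. Divide each familiar type's coverage in this line by its coverage in other lines, using multicell brains too. Ratios below one for several types implicate the line, but do not give the target's own g.
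3. Estimate T independently, which is the decisive step. Use a driver preferably sharing neither hemidriver, with the same reporter and protocol, or electron microscopy from another genotype. Match by soma, tract and other arbors, because matching by width would assume the answer.
4. Accept 0.6 if it is reproduced, and use 1 if the same cell spans the layer. Lacking confirmation, call 0.6 line-specific and possibly low, and model both values.
5. Report the number of lines beside the number of cells. Keep a form seen in one line putative, and never define a type by shortness alone.

There is no default g to divide out. Evidence for truncation is sparse and qualitative, toxicity is only a suspected cause, and many neurons are naturally partial.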